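"The bacteria were starving and the transcript stayed whole, so starvation cannot affect it." This reading of a Chlamydia experiment would be wrong. Tryptophan-free medium activates starvation genes, but one gene's RNA loses its downstream end only with harsher deprivation, probably because that takes a more severe shortage. Generally, an easily triggered signal cannot guarantee that a more demanding one had its chance to appear.

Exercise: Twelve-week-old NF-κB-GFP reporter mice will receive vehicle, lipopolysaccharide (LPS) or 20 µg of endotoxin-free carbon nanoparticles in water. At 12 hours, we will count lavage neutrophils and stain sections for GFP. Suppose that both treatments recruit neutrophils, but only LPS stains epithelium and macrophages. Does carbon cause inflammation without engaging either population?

Solution: The inference uses a conspicuous signal to underwrite the absence of a subtle one, although anything below threshold looks the same as nothing. LPS staining stands where the starvation genes stood, and missing GFP where the unchanged transcript stood. We would wrongly acquit both populations and search elsewhere. The remedies differ, however. Starvation can be intensified, whereas more carbon would tell us about a different exposure.

The conclusion does not follow. Blank staining in all cell types is expected with this mild stimulus despite inflammation, probably because the method lacks sensitivity. Identify responders by qPCR instead. Isolate CD45-negative, fibroblast-depleted epithelial cells, and sort lavage macrophages so that neutrophil RNA cannot mimic activation. Measure Cxcl1, Cxcl5, Tnf, Il1b and Nfkbia, normalised to Actb and Hprt, in at least four independent preparations. Score a population as responding when several targets consistently exceed those of the same population from vehicle mice, even if it is GFP-negative.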